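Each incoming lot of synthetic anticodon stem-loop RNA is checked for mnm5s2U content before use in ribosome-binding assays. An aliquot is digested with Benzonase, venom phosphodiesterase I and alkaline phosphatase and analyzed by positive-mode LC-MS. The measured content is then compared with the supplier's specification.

Most analysts would digest exhaustively and calibrate m/z 304.096, but that could fail a good lot.

1. Search the whole run for 458.1 ± 0.2 and the dinucleotide at 610.121. An unidentified +154 Da product can hold missing material despite little dinucleotide and good spike recovery.
2. Confirm peaks using isotopes, base fragments and an enzyme-only blank, because evidence for this product is thin.
3. Sum area divided by response factor for all three forms, since their responses may differ. If substantial forms lack calibration, report free nucleoside as a lower bound.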